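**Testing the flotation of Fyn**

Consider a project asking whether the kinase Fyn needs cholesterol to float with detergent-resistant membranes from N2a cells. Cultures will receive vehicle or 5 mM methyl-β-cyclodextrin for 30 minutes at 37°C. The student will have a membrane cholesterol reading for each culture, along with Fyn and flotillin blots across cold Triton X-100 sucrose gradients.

The mildness of the dose matters here. In N2a cells, such treatment can displace insulin-degrading enzyme and some flotillin with no measurable fall in bulk cholesterol, while phosphatidylcholine and sphingolipids decline as shares of total lipid. Laboratories differ in their results, so test for this pattern with Fyn.

Run the gradients even when cholesterol looks untouched. Quantify the other two lipids by thin-layer chromatography against standards, expressing all three per milligram of protein. Include treated dishes given 1 mM water-soluble cholesterol for 30 minutes at 37°C, and others left equally long without it.

Why do proteins move? Loss of the other lipids is one candidate, and removal of surface cholesterol that escapes the bulk assay is another. Neither is established, and although add-back reverses the shift, it does not choose between them. The bench procedure is the same under both.

Name cholesterol loss as a supported cause when it alone falls and add-back, but not recovery, restores both cholesterol and Fyn. If Fyn moves with other lipid losses, or with none detectable, report it as cyclodextrin-sensitive.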